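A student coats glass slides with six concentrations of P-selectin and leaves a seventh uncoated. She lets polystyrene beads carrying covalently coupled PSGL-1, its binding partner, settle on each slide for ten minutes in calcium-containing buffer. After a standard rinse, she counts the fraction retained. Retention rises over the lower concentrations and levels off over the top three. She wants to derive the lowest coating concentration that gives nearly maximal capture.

Subtract the uncoated slide's retention, B, from each measured fraction, F. If the coating captures a fraction S of the otherwise unbound beads, then F = B + (1 − B)S, so S = (F − B)/(1 − B).

Living cells can obscure such a curve, apparently by depositing their own adhesive proteins, which calls for passivated glass with spaced anchors. That effect varies between laboratories and is checked with cells on bare glass. These beads secrete nothing, so the ordinary blank serves. Plot S against concentration and choose the start of the plateau.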